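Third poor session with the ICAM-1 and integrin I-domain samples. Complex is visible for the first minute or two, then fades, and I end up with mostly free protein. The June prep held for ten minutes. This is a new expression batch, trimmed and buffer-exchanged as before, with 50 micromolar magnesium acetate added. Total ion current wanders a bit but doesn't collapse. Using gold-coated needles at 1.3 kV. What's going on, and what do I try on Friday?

My best bet is acidification in the needle. Electrochemistry lowers the pH during positive-mode spraying, ammonium acetate buffers poorly near 7, and this magnesium-dependent interaction is vulnerable. A smaller load or higher current than in June would speed it up.

On Friday, let the signal fade, then load a fresh needle from the same tube.

- If the complex returns, the problem is in the needle. Load 5 to 10 microliters, use freshly prepared 200 mM ammonium acetate at pH 7.2 to 7.4, and lower the voltage to the minimum that sprays, often 0.9 to 1.1 kV. Try another box of needles too, given the wandering current.
- If it stays absent, the mixture is deteriorating. Check the new batch for precipitation, clipping or continued trimming. Repurify by size exclusion, keep it cold, and mix just before loading.
- If it returns but is always weak, magnesium or active protein may be marginal. Try 100 and 200 micromolar magnesium, watching for adducts, and check for EDTA carryover.

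Run any remaining June material alongside, as that is the cleanest test of the batch. Record from the moment the spray starts, so that if nothing helps, you can combine the first minute from several fresh needles.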